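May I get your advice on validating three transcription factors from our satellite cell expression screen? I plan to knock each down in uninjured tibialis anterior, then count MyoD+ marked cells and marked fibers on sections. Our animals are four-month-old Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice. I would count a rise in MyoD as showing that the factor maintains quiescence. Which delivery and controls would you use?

Taken at face value, higher MyoD could be misread as leaving quiescence when cells had really divided and failed to regain it. Intravenous RCAS labels enough satellite cells for your experiment, even though it favors dividers, but their state at infection is unresolved. Findings also vary from one lab to another, so verify it in your colony.

1. Give tamoxifen to a few mice carrying TVA and a few lacking it.
2. Three days later, begin three consecutive daily tail-vein doses of concentrated, titered RCASBP(A) expressing scrambled shRNA and mCherry.
3. Provide EdU without a break until several days past dosing, starting with the first injection.
4. Section three weeks after the last injection. Expect labeled single cells to be over 95% Pax7+ and under 5% MyoD+ when things are working.

If labeling is too sparse, independent of TVA or not mostly EdU-negative, turn to conditional knockouts. Otherwise, test your three factors against titer-matched scrambled controls, confirm depletion, and judge the MyoD+ fraction together with labeled fibers per labeled single cell.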